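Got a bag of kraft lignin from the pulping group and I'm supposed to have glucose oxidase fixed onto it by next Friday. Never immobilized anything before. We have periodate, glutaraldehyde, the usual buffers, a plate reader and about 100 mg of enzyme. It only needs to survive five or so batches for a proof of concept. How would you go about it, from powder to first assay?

I'd coat washed lignin with polyethyleneimine (PEI), adsorb the enzyme, then crosslink it with glutaraldehyde, which should be enough for five batches. Bare lignin binds protein readily but can inactivate it, probably through hydrophobic contact. Glucose oxidase may tolerate this, so run an uncoated portion too. Kraft lignin has essentially no amines, so activating it with glutaraldehyde first achieves little.

- Wash 2 g of lignin with water at pH 2 to 3, then 50 mM acetate at pH 4.5 until the washes are nearly colourless. Discard fines that won't pellet, and stay below pH 6 throughout, since lignin dissolves as the pH rises.
- Tumble half overnight in 0.5% PEI adjusted to pH 5.5, then wash. The positive, hydrophilic coating holds this acidic enzyme well.
- Tumble 0.5 g of each with 5 mg of enzyme in 10 mL of acetate overnight at 4 °C, at pH 5.5 for coated and 4.5 for bare. Prepare enzyme-free controls alongside.
- Spin, save the supernatant, and resuspend in buffer containing 0.25% glutaraldehyde for an hour at room temperature, working in the hood.
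- Wash three times with buffer, once with 0.5 M NaCl added, then with buffer again. Store it wet in the fridge.
- For the first assay, shake about 5 mg in 2 mL of 100 mM glucose in acetate at pH 5.5, with plenty of headspace for oxygen. Make the glucose the day before so the anomers equilibrate.
- Sample every two minutes for ten minutes, spinning out the solid immediately. Dilute, add horseradish peroxidase and about 1 mM ABTS, and read at 420 nm against peroxide standards. Borrow or order those reagents and the PEI today.

Lignin interferes with both protein assays and ABTS colour, so estimate binding from the activity left in the supernatant, and spike peroxide into the controls' liquid to check recovery. Choose the prep with more activity per gram of washed solid, since even complete binding can leave little active enzyme. Keep reuse batches short, because peroxide damages the enzyme, and spin hard between them so you don't lose solid.

If activity washes off, periodate oxidation of the enzyme's sugars is another good route once the support carries amines. Start on Monday to leave time for a second attempt.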